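# Detecting mutation-driven IL-18 in mouse intestine

In mice with a mild activating inflammasome mutation, whole ileum and colon can show excess mature IL-18 under germ-free housing but no clear difference under specific-pathogen-free (SPF) housing. An SPF whole-tissue comparison can therefore miss the mutation's ability to raise intestinal IL-18, even with matched littermates.

Baseline intestinal IL-18 in wild types depends on the microbiota, whereas a mutation can raise it without them. Microbially induced IL-18 may hide the mutant's contribution. Alternatively, colonization may bring both genotypes to the same regulated level, leaving no excess to hide. In general, matching controls equalizes a background without removing it.

## Where this applies

The pattern holds in homozygous NLRC4 V341A mice. Even under SPF housing, these mutants have more serum IL-18 and more precursor in colonic epithelium. The same pattern shouldn't be assumed with another microbiota or allele, and a mutant that needs microbial priming or ligands could lose its phenotype when germ-free.

For a similar line, add serum and epithelial measurements by default, and check before paying for rederivation.

## Procedure

1. In SPF littermates, assay IL-18 in serum, whole ileum and colon. Blot whole tissue and colonic epithelium for precursor and mature forms, although epithelium may show only precursor. A difference confined to serum or precursor makes the line a candidate for germ-free comparison.
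2. If the intestinal question remains open and matters, transfer heterozygous embryos into germ-free foster mothers. Intercross the offspring in positive-pressure isolators. This takes months and requires a gnotobiotic facility.
3. Compare age- and sex-matched homozygous mutant and wild-type littermates under both germ-free and SPF housing. Germ-free housing can nearly eliminate wild-type intestinal IL-18 and expose a mutant excess that does not need microbes.
4. For a workable readout, quantify mature IL-18 in whole ileum and colon by immunoassay, normalized to tissue weight. Confirm cleavage with an IL-18 blot using one mouse per lane.
5. Report the genotype difference for each housing condition. A germ-free excess does not establish that one exists in colonized intestine.

## When SPF housing is enough

SPF littermates suffice for detecting a serum or tissue difference that is already clear in colonized animals. They are also the right comparison for asking whether normally colonized mice develop disease.

Rederive only if your conclusion depends on unresolved intestinal IL-18 maturation or on independence from the microbiota. Otherwise, keep the SPF comparison and report a negative tissue result as no detectable effect under that housing.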